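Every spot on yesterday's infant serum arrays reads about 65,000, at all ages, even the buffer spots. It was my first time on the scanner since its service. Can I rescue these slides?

Probably, yes. A reading of 65,000 is the ceiling of a 16-bit scanner, and with buffer spots there too, my best bet is that the service reset the PMT gain or laser power. The saturated images are unusable, but the slides should be fine. Keep them dark and dry, and rescan today, since Cy5 in particular fades with ozone.

Compare yesterday's settings with those saved in a pre-service scan, and restore the old ones. Otherwise, preview one slide at about 10% power and low gain, then increase until the brightest spots reach about 50,000. Scan the whole batch at that setting, with automatic gain off. Check too that you exported the correct channel.

If everything stays bright, scan an old slide that read well. If that also saturates, call the engineer and borrow another scanner. If it reads normally, suspect yesterday's assay, most likely overconcentrated secondary, missed blocking or drying during incubation. Try three ten-minute washes in PBS with 0.05% Tween 20, rinse briefly in water, spin dry and rescan.

The rescue has worked if buffer spots sit near background and positive controls stand well clear. If they all just dim together, repeat with fresh slides, testing one with pooled serum before spending more infant sample.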